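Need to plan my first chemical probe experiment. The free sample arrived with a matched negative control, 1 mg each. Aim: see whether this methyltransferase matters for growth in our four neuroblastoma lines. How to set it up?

I'll run the probe, negative control and DMSO side by side in all four lines for 10 to 14 days, checking that the target's methyl mark falls. Growth effects from methyltransferase inhibitors often take a week or more, so a three-day assay could miss them.

First I'll look up the recommended cellular concentration on the supplier's page or the Chemical Probes Portal. I'll spin the vials and make 10 mM stocks in dry DMSO directly in them, then freeze small aliquots. At a molecular weight of 500, 1 mg takes 200 µl, which is plenty for small wells, but I need to use each compound's actual value.

A pilot in one line comes next, with both compounds at about 0.01, 0.1, 1 and 3 µM, adjusted to stay within the recommended range. After three to four days, I'll blot for the mark against total histone or substrate. The lowest dose giving near-complete loss becomes my working dose, which I'll confirm in the other lines.

For growth, I'll use that dose and threefold either side if selectivity allows, with the control matched and DMSO at 0.1% throughout. Triplicate wells in 24-well plates, starting at around 20,000 cells, should suit most lines. Every three to four days I'll count, reseed at equal density with fresh compound and record the split, so I can plot cumulative doublings without confluence hiding an effect. I'll also take photographs, since neuroblastoma cells may differentiate and extend neurites. I want three independent runs.

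If growth slows at doses that remove the mark and the control does nothing, the enzyme's activity probably matters, and I'll confirm with an unrelated probe or CRISPR. If both compounds slow growth, I'll suspect off-target toxicity and lower the dose. An unchanged mark means revisiting dose or timing. If the mark disappears but growth continues, catalytic activity is probably dispensable in these conditions, though a knockout or degrader could still reveal a scaffolding role.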